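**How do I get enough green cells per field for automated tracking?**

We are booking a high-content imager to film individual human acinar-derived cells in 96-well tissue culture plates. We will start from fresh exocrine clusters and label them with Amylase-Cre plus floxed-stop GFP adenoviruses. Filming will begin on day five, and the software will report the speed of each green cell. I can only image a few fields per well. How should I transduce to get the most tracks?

Most people would first try leaving the viruses on overnight in the 37°C incubator. With this tissue and virus pair, that gives you fewer green cells than leaving them on overnight in the fridge and then plating warm. Your imager changes how the cells are observed, but the labelling works just as it would for counting by eye.

Here is what to do.

1. Estimate the cell number in your fresh clusters, and add each adenovirus at a multiplicity of infection of 100. Prepare some clusters with only the GFP reporter too.
2. Leave them at 4°C overnight. This is the change that matters.
3. Wash the next morning and seed straight into your imaging plates, with no intervening suspension culture.
4. Give them five days at 37°C. You will see next to no GFP if they stay cold.
5. Check the reporter-only wells at your filming settings. Green cells there point to leak, which you need to fix before calling any track acinar-derived.
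6. Start filming. Close to three cells in ten should be labelled, and they will look duct-like by then, so tune your segmentation for that shape.

Resist trimming the protocol. With only three hours of exposure, cold actually gives less GFP than warm after five days in warm suspension, and pulls ahead only after later plating. It also isn't established that a whole cold night helps cells that are never plated.

You may hear that this works by slowing the shutdown of the Amylase promoter. That is plausible, because chilled cells do retain their amylase RNA and protein, but it has only been partly tested. Warm clusters also tighten into spheres, so the difference could lie in virus delivery. You don't need the answer to get your tracks. Put the clusters and viruses at 4°C on the evening of isolation, plate warm in the morning, and book the imager for five days later.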